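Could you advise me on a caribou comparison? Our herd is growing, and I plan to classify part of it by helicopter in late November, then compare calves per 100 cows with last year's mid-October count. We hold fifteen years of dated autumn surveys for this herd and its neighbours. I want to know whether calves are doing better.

Fly in mid-October if possible. In Newfoundland caribou during population growth, later autumn surveys average about 10 more calves per 100 cows per month, so November cannot be assumed conservative. My own suspicion is that mothers rejoin visible groups late.

Otherwise, regress your growth-period ratios on day of year, with a herd term and a linear year trend. Multiply both 95% confidence limits of the daily slope by the gap in days, and subtract each product from the difference between years. Report improvement only if both remainders are positive beyond sampling error.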